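How can a good enzyme miss a substrate that is sitting in the tube? Concentrate the medium from a diatom culture, add enzymes that digest one of its secreted polysaccharides, and you may see nothing. Purify that polysaccharide first and the signal appears. Other polymers in the concentrate are possibly inhibiting the enzymes.

Now take a protease digesting blood plasma. Small solutes, perhaps salts, reduce cleavage, and even the most dilute runs stay suppressed. Dialyse the plasma and cleavage rises. Both times, the trouble arrives in the sample itself.

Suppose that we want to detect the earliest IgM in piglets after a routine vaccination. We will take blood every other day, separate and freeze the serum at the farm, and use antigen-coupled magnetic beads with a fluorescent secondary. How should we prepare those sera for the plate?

Notice that we are seeking very little target amid a great deal of everything else. When that remainder interferes with the detection chemistry, readings fall and small ones are lost. Our secondary antibody stands where the enzymes stood, and the suspect beside it is complement, preserved by freezing. We might conclude that piglets respond days later than they do.

In mice, complement can cost you half to nine tenths of the bead signal. Dilution can bring back plentiful IgG, but not reliably scarce IgM. Nor will dialysis help, since complement proteins are large. You use heat. Results are mixed across labs, and we cannot assume that pigs match mice, so split early, peak and negative sera. Hold one set at 56°C for 30 minutes, and compare the sets from 1:20 to 1:160. If heating distinguishes early samples better, heat every bleed and test at low dilution, with a cutoff from negatives heated the same way.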